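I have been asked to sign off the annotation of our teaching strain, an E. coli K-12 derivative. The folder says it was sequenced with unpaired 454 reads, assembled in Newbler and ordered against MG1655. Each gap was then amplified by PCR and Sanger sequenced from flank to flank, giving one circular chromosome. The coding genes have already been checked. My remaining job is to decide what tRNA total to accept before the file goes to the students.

A sequence like this begins as short reads joined by their overlaps, and the joining stops at repeats longer than a read. If the work had ended with ordering the contigs, I would expect only about half the tRNAs, because whole tandem arrays and most of the genes in rRNA operons tend to fall into the gaps, whatever the coverage.

But these gaps were amplified and sequenced right across. Whatever lay in them has been read from the strain's own DNA and put back. I therefore have a finished chromosome, and I can use the ordinary target of about 86 genes with no deduction.

I will run tRNAscan with the same settings on this sequence and on MG1655, so that annotation differences do not confuse the comparison. Then I will match the hits by position and anticodon. If they agree, I will sign off. If a gene or array is absent, I will examine the alignment and the reads or traces there, treating it as a possible deletion or finishing error.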